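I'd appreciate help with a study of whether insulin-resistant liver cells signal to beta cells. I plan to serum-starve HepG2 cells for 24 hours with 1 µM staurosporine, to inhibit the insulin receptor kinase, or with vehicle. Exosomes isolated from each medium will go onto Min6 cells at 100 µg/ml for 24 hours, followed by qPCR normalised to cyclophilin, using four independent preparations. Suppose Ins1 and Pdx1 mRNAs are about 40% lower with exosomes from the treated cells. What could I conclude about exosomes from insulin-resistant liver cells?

The trouble begins in the donor cells. Staurosporine inhibits a broad range of kinases, and 1 µM is a standard dose for inducing apoptosis. After 24 hours without serum, many of your HepG2 cells will be dying or dead. They will shed apoptotic vesicles and fragments, the smaller of which will accompany exosomes through isolation. Dosing at 100 µg/ml then matches the amount of protein while comparing very different material.

The drug may travel too. Most free staurosporine will be discarded with the medium, but some can stay with membranes and proteins. It acts at nanomolar concentrations, so even around 1% of the original concentration reaching the Min6 cells could matter. Either debris or drug could stress those cells and lower Ins1 and Pdx1 relative to cyclophilin, reproducibly across all four preparations.

You could therefore conclude only that material from staurosporine-treated, probably apoptotic HepG2 cells lowers these transcripts. It would tell you nothing specific about insulin resistance. Use a selective insulin receptor antagonist such as S961, or prolonged high insulin, and confirm reduced insulin-stimulated Akt phosphorylation with preserved viability. Also process cell-free medium containing the agent through the same isolation to control for carryover, and check Min6 viability.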